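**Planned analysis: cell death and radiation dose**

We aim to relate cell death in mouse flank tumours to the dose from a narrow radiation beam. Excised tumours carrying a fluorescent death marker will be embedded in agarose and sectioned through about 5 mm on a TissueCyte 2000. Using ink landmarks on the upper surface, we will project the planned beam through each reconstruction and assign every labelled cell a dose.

Dose assignment requires deep planes to sit correctly beneath the landmarks. Agarose-embedded tumour stacks from this microscope show end-to-end lateral drift of up to a few hundred microns, with only about 20 μm or less between neighbours. Left in place, it would put deep cells on the wrong side of the beam edge. Alignment on tissue would confuse it with real obliquity.

Every block will therefore include spherical fluorescent beads of about 90 μm, a few hundred per plane. Because a sphere's centre is constant across sections, we will estimate all plane offsets from matched centres by weighted least squares, anchoring the top plane. Both lateral components will be plotted against depth with their uncertainties.

Stacks with offsets negligible beside the width of the beam edge will be used unchanged. Those with regional disagreement will be examined for rotation, deformation and stitching errors. Shared offsets will be subtracted, and a reserved set of beads must then show no lean.

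Since beads cannot expose tissue slipping within agarose, we will confirm orientation against MRI of the uncut block. Doses will be assigned in stacks that meet these criteria.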